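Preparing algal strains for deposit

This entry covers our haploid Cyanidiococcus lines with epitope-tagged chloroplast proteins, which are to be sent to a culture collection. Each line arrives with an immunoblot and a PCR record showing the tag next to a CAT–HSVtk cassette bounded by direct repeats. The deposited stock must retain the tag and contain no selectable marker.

1. Inoculate chloramphenicol-free MA containing 10 µg/mL floxuridine (5-fluoro-2′-deoxyuridine, 5-FdU). HSVtk activates this drug, killing cells that retain the cassette. Do not substitute ganciclovir from Galdieria protocols. Its effect on these algae is too slight to stop marked cells from dominating the stock.

2. Treat wild type in parallel, and keep an untreated culture of each strain. These controls separate marker-dependent killing from general toxicity. Include twofold dose steps for any new line or medium, as the recipe is based on only one genetic background.

3. Score survival at one week. Proceed with a dose that spares wild type and kills most marked cells. Where every dose just delays growth, change to another HSVtk substrate.

4. Label the treated flask "Do not discard" and incubate to about day 21. Cells that have recombined the repeats are rare and need this time to become visible.

5. Purify clones, and require both flanking and cassette-specific PCR evidence of excision, along with chloramphenicol sensitivity, before deposit. Survival alone could reflect a mutated HSVtk.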